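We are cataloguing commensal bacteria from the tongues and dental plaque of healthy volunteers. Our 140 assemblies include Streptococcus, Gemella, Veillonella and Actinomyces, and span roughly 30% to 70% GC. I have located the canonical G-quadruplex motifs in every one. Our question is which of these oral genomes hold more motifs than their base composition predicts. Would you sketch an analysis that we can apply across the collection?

The chance of forming a motif rises so sharply with guanine content that a genome with G-rich patches yields more motifs than a uniform one of identical overall composition. In your low-GC isolates, such patches may stretch a kilobase or beyond, and your null has to retain them.

Build two sets of 1,000 dinucleotide-preserving shuffles per assembly. For one, mix each contig freely. For the other, mix only within successive 1-kb windows and stitch them back in place. Call enrichment from the second set, and be prepared to lose most positives from the first.

Count both strands identically throughout. Record the counts, log2((observed + 0.5)/(shuffled mean + 0.5)), and p = (1 + shuffles scoring at least the observed count)/1,001. Add a 200-bp run to gauge sensitivity, although it may absorb genuine excess.

Where the nulls disagree, mask the motifs and profile runs of three or more guanines in 200-bp steps to 1 kb. Flanks above the genome average point to patches. Finally, recheck the surviving genomes with each repeated motif sequence counted once.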